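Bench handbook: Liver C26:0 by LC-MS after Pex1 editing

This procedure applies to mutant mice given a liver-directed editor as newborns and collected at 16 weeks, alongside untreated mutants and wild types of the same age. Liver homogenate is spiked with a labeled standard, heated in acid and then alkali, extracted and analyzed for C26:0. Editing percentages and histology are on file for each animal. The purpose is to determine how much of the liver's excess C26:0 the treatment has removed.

1. Confirm which pool the preparation yields. Intact C26:0-lysophosphatidylcholine can stay high for months after successful liver correction, so assays of that species need a separate expectation. Here, acid and alkali hydrolyze the lipids, giving total hepatic C26:0. That is the pool in question and it responds to correction, so the usual interpretation applies.

2. Quantify against the labeled standard and normalize to tissue mass or protein. This accounts for extraction losses and sample size.

3. Verify that untreated mutants clearly exceed wild types, because their difference sets the scale for rescue.

4. Report (untreated − treated) / (untreated − wild type), with a confidence interval. A value near one means that nearly all the excess is gone, which is the expectation for a well-corrected liver at this age.

5. Read a value near zero as probable inadequate correction, provided the assay controls pass. Consult the editing and histology records to confirm it.

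6. Label the result as total hepatic C26:0, so that readers know which pool and tissue it describes. No additional lipid assay is needed for this question.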